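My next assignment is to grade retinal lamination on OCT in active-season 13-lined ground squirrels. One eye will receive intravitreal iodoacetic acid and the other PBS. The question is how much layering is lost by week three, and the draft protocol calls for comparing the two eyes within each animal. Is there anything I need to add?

Can I trust the PBS eye? I couldn't with 30 μL of 1.2–1.5 mM sodium nitroprusside, which damages about half of such fellow eyes and so masks degeneration. Our agent is iodoacetic acid, though, and PBS eyes keep their layers even opposite severe damage. Their choroid thickens temporarily, but that isn't retinal degeneration and won't enter my score. I'll grade coded scans at matching locations, average within each eye and analyze one difference per squirrel. The paired design stays as written.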